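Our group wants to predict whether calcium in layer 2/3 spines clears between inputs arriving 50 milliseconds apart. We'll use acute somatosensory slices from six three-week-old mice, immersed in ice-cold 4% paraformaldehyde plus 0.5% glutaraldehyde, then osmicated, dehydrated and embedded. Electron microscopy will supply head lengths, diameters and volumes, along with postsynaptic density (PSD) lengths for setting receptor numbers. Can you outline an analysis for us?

Heads in slices processed like yours come out about a fifth narrower than after high-pressure freezing, yet their PSDs show no detectable change in length. Your raw model could thus have little more than half the head volume of one built from frozen tissue, which can alter clearance. Enlarging the whole reconstruction would wrongly add receptors.

First, and most importantly, simulate both sizes. Use the raw measurements, then repeat with head lengths and diameters at ×1.22 and volumes at ×1.81. Leave PSDs alone, and also necks, for which the effect isn't established. The volume figure presumes that heads scale equally in each direction, and cubing amplifies any error. If your verdict at 50 milliseconds is the same, report the raw values and you are done.

Second, if the verdict changes, test your own protocol, as not every lab finds the same difference. Dissect tissue from several mice in medium confirmed to be isotonic. Within minutes, put half into fixative and high-pressure freeze the other half for freeze-substitution. Have someone blind to preparation measure a few hundred head cross-sectional areas and PSD lengths from each half.

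Third, divide the frozen median by the fixed median for each measure in each mouse. Don't judge by histogram overlap, which you will see regardless. Ratios packed around 1 mean you keep raw values. A consistent departure larger than the scatter means you calibrate. Anything else calls for more mice.

Fourth, to calibrate, multiply the fixed head areas by trial values of k and choose the one giving the lowest χ² against the frozen distribution. Apply √k to head lengths and diameters, and its cube to volumes. Give PSDs a separate factor only if their lengths differ.

Matching frozen tissue is not proven to make a model more accurate, and which preparation better reflects life is unresolved. Present clearance times both uncorrected and calibrated, or at ×1 and ×1.81 volume if calibration is impractical.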